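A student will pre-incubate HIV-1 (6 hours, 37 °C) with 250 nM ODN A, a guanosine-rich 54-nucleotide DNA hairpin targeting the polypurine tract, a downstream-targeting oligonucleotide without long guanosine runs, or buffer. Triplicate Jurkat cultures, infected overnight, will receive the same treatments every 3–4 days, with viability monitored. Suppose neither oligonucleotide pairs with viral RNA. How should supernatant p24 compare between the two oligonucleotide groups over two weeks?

Without pairing, neither oligonucleotide can direct RNase H cleavage of viral RNA, so equal p24 might seem to follow. That requires their other properties to match, however, and only ODN A has long guanosine runs.

Such runs can form G-quadruplexes and larger multistranded assemblies, favoured by the sodium and potassium in physiological solutions. The hairpin competes with assembly, but quadruplexes are very stable once formed, including in concentrated stocks. G-rich structures can inhibit HIV-1 by binding proteins, notably gp120, reverse transcriptase and integrase, often at submicromolar concentrations. They also resist nucleases, so ODN A may outlast the comparator in serum. At 250 nM, with six hours of contact with virions and repeated dosing, this could be a large effect, and even partial inhibition compounds over successive infection cycles. Viability monitoring would reveal toxicity but would miss this activity.

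Supernatant p24 will therefore most likely be lower and rise later with ODN A, possibly staying strongly suppressed, while the downstream oligonucleotide group rises much like buffer. That gap would not demonstrate polypurine tract targeting. Separating the mechanisms requires a non-complementary control that retains the guanosine runs, with comparable assembly confirmed by native gel and circular dichroism.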